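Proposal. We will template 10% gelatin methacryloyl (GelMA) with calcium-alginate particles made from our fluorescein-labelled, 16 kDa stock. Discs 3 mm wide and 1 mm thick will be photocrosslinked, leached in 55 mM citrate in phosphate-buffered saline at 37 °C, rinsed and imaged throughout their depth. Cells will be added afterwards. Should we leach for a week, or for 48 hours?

Review. Citrate toxicity need not concern us, since the cells arrive only after rinsing.

I paused over the need for a polymer to diffuse out of a crosslinked solid, because a network can retain molecules that are large relative to its openings. That probably explains why ordinary alginate, at about 170 kDa, can linger in GelMA after citrate has removed its calcium. The remedy is to shorten it by stirring at 80 °C for three days.

That problem needs long chains, however, and yours are already 16 kDa. Your disc size, GelMA concentration and bath also match the conditions in which such chains clear within two days. Experience varies between laboratories, so check the disc centres in the images you already plan to take. Use the stock as it is and leach for 48 hours.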